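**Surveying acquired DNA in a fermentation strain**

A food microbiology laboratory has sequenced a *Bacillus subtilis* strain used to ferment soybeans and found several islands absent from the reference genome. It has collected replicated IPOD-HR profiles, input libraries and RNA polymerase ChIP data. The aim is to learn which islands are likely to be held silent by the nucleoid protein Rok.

A hasty list of high-scoring regions would misclassify Rok-covered islands as unbound. Rok domains are depleted from the interphase and score negative, so even a generous enrichment threshold misses them. The complexes probably partition elsewhere, although this is unproven.

The analyst should therefore search in both directions. Robust z-scores are smoothed over 256 bp and 512 bp. Stretches of at least 1,024 bp become seeds when their median on the coarser track exceeds the finer track's 90th percentile. Seeds grow while this holds, ending at zero crossings. The search is then repeated on negated scores with recalculated thresholds, giving a separate negative class.

A negative domain counts only if IPOD is already depleted relative to input before polymerase subtraction, which can manufacture troughs at active genes. All domains must be reproducible, well mapped and weakly transcribed. Known Rok targets confirm the sign under the local protocol. New islands remain candidates until Rok binding, or increased transcription after *rok* deletion, supports them.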